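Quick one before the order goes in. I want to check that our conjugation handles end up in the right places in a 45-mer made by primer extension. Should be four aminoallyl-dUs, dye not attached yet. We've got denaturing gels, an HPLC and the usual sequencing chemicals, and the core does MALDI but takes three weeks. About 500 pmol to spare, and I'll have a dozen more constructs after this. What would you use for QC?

I'd use denaturing gels, locating the handles by chemical cleavage and counting the amines by labelling. Unlike thymine, aminoallyl-dU gives a band after formic acid or DMS followed by piperidine, so it marks its own positions. If aminoallyl-dUTP fully replaces dTTP, the template largely fixes those positions. Order an end-labelled primer and make a dTTP control.

1. Check length with a few pmol on a 15% urea gel. The amines usually slow the strand slightly.
2. Run the formic acid (A+G) reaction on about 10 pmol of each strand, cleaving in 10% piperidine at 90 °C for 30 minutes. Dry and run beside piperidine-only controls. Look for four extra bands at the expected sites, where the dTTP strand has gaps, comparing patterns since mobilities differ. Use unconjugated material, as conjugated handles may not cleave.
3. Band strength is uncertain, so a missing band wouldn't prove a missing handle. If the ladder is uninformative, use permanganate followed by piperidine to map the T and modified U positions, relying on the amine count to distinguish the batches.
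4. Desalt 50 pmol to remove Tris and free nucleotide. React with 1 to 2 mM NHS ester dye or biotin in 0.1 M bicarbonate, pH 8.5, sampling from 2 minutes to 2 hours. Four successive shifts indicate four reactive handles.

For composition, digest 200 pmol with nuclease P1 and phosphatase and compare with standards by HPLC. Send the first construct for MALDI now as an independent check, though it won't give positions. If the results agree, the other dozen should need only gels.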